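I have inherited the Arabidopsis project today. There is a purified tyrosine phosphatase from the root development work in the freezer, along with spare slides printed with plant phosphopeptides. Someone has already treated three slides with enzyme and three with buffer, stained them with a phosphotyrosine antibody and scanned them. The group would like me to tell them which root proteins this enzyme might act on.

Ordinarily I would compute 1 − (enzyme/buffer) and call the biggest losses substrates, but enzyme sitting on a peptide could hide it from the antibody and earn the same score. A contaminant could dim spots too. Triplicates would simply repeat either error.

So I need a catalytically dead version at matched concentration. If it dims the same spots, I cannot just subtract them, since a cysteine mutant may hold on to true substrates. I also want separate runs with 100 µM orthovanadate and 600 µM free phosphopeptide, remembering that protection could merely mean blocked binding.

Is protein staying behind? An antibody to the phosphatase should tell me. I will also put enzyme and buffer slides through 6 M and 3 M urea, 20 minutes apiece, then water, before staining. Spots that recover were covered.

What would really convince me is product. I will order the leading peptides, one random non-hit and a known substrate, stop solution reactions at intervals with 1% trifluoroacetic acid, and follow both forms by HPLC. Meanwhile, the group gets a list headed "candidates."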